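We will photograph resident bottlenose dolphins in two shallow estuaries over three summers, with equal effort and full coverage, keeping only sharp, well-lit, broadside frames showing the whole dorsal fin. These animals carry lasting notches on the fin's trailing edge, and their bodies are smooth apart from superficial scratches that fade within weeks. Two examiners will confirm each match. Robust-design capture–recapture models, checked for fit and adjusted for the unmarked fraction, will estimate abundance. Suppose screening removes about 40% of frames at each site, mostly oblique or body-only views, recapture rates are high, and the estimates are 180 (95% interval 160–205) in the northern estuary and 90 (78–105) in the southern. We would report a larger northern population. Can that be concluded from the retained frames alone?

For a dolphin to count, it first has to be encountered. Equal effort and full coverage of resident animals leave little room for a large unseen group in the south, and the robust design allows for temporary absences. Movement between estuaries would appear as shared fins in your catalogs.

Its photograph then has to survive screening. Losing 40% of frames sounds substantial, but it matters only if it systematically removes individuals or identifying information. Body-only views would be valuable if some dolphins were recognizable by lasting flank scars. Yours have only scratches that fade within weeks, so those frames cannot identify animals across summers. The lasting marks are on the fin's trailing edge, which your retained views show best, while oblique views can hide or distort notches and would add matching errors. Some dolphins might present fewer good views than others, but high recapture rates, checked model fit and similar screening losses at both sites argue against that hiding many southern animals.

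Next, the fin has to be matched. A new notch could turn one dolphin into two catalog entries, or similar fins could merge two into one. Lasting notches, sharp images and two examiners limit both errors, and splitting enough to double the northern estimate would be hard to reconcile with high recapture rates. Dolphins without notches still appear in the retained frames, because you screen on image quality rather than distinctiveness, and your unmarked-fraction adjustment brings them into the total.

That leaves the size of the difference. The northern estimate is twice the southern, and even its lower limit of 160 is about one and a half times the southern upper limit of 105. To erase the gap, you would need something like half the southern population to escape estimation, and none of these steps offers a plausible way for that to happen.

Yes, the retained frames are sufficient. Report a larger northern population over those three summers, with the estimates and intervals you have given.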